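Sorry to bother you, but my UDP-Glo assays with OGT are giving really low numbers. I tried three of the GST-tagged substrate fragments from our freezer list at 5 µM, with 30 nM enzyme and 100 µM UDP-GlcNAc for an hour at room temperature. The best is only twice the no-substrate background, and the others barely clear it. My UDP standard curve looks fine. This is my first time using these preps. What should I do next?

Run a known OGT substrate, such as CK2 peptide at 100 to 500 µM, beside your fragments. My best bet is that they are simply slow substrates at 5 µM, and this control separates that from an assay problem. Your standard curve already shows that detection works.

1. If the control is strong, the fragments are weak acceptors or poor preps. Check them on a Coomassie gel against BSA, since free GST and truncations inflate the apparent concentration. Then try 10 to 30 µM intact fragment with 100 to 300 nM OGT for two hours.
2. If the control is weak too, suspect the enzyme or buffer. Try another OGT prep and fresh donor in 25 mM Tris pH 7.5, 12.5 mM magnesium chloride, 1 mM DTT and 0.05 mg/mL BSA.
3. If a no-enzyme well reads far above buffer alone, free UDP in the donor is masking your signal. Just 1% contamination gives 1 µM, so switch to ultrapure UDP-GlcNAc.

On the same plate, mix each fragment with the control reaction. A marked drop suggests interference from the prep, so desalt it into assay buffer. Keep a no-substrate blank at each enzyme concentration, because OGT slowly hydrolyzes the donor.

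If the fragments remain marginal, incubate overnight and blot for O-GlcNAc, with GST alone as a control. That detects the product without interference from background UDP signal.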